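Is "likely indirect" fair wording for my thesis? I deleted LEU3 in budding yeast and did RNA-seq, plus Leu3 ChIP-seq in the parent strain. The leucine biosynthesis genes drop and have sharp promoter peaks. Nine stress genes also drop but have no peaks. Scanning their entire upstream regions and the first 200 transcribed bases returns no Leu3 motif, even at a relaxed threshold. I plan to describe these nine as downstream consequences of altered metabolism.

Yes, call them likely indirect. An absent peak is a poor guide when a responsive gene has a plausible motif near its start site, because ChIP sometimes fails to capture occupied sites. Such a gene would stay a candidate until tested without crosslinking or antibodies. Your scan, however, covered the promoters and the stretch just downstream and found no site for ChIP to have overlooked. With neither motif nor peak, the ordinary reading holds, and footprinting is unnecessary. State both criteria, and present altered metabolism as your proposed explanation.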